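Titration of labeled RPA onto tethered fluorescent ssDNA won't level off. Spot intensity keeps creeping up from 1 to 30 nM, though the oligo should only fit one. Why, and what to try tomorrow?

My best bet is nonspecific surface binding or rising background from free RPA. However, RPA can also rearrange from its roughly 30 nt footprint into shorter binding modes, letting a second molecule squeeze on.

Tomorrow, titrate from 0.05 to 30 nM, since binding may already be saturated at 1 nM, and check these in order:

- Measure DNA-free positions. If they brighten equally, subtract local background. For discrete stuck spots, use fresh PEG surfaces with 0.1 mg/mL BSA.
- Wash out free RPA after 30 nM and immediately count bleaching steps. More double steps than at 1 nM suggest extra loading, so try dT20 or higher salt.
- Look for unusually bright arrivals, and spin the stock to remove aggregates.

If it remains ambiguous, a gel shift should resolve one versus two RPAs. Less likely, the DNA's dye may attract RPA's label, so check whether a short duplex carrying that dye also brightens.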